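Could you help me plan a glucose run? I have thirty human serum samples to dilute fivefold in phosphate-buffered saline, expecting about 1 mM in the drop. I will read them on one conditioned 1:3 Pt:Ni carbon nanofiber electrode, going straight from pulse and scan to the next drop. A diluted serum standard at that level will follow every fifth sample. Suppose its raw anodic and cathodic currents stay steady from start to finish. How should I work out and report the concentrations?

Reading a whole run against one calibration is the usual approach, and its weakness is that it takes the electrode's response to be constant. Reused nickel-rich Pt/Ni electrodes do lose oxidation current at 10 mM glucose in neutral buffer, despite the pulse. Where that happens, one holds at −0.2 V versus Ag/AgCl for 60 s after each scan and then changes the solution.

The loss may differ at lower levels, though, and your repeated standard addresses exactly that. It shares the samples' matrix and concentration and spans the run. You are also looking at raw currents, which would reveal a decline that a ratio might hide. If they are steady as you describe, the loss is absent under your conditions.

Calculate R = |anodic current near +0.7 V / cathodic current near +0.5 V| for each drop, read it against buffer standards on that electrode, and multiply by five. Your expected 1 mM lies comfortably within the linear range. Include the normal interferent controls, keep your sequence without a hold, and report the concentrations without any drift correction.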